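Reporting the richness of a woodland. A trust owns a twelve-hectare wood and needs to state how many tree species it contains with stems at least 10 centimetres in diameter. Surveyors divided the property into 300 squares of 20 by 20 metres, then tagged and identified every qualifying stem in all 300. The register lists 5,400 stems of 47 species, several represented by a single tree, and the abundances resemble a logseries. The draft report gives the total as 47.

A richness figure needs special care when it is projected from a small part of a region. Fisher's variance for a species count levels off at α ln 2, where α is the logseries diversity parameter, and does not reflect how much ground went unvisited. For a projection from 1% of the area, the real standard error is some three to five times greater, and has to be calculated from the counts and areas actually surveyed.

In this wood, the 300 squares cover all twelve hectares. Every qualifying tree has been examined, so there is no unvisited ground in which further species could be waiting. The species represented by one tree are simply rare on the property.

The ordinary reading is therefore correct. Count the distinct names in the register and report 47 species, together with the boundary, diameter limit and survey date. No fitted curve or sampling interval is required. Any remaining error comes from overlooked stems or mistaken names, which are best checked by revisiting some squares and verifying the rare identifications.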